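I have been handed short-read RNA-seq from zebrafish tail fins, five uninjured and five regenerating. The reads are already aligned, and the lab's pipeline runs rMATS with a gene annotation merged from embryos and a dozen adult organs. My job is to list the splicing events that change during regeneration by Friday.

Many of those isoforms won't exist in fin, yet rMATS builds candidate events from them. They can lengthen my significant list considerably, adding both real events and absent structures. A strict P cutoff won't clear them all, because it only tests changing counts. I'll rerun the same alignments with isoforms supported in either group, match events by coordinates, and flag calls unique to the merged annotation. Then I'll verify both paths of every call, requiring split reads across each defining junction with groups pooled. Flagged calls that pass will stay.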